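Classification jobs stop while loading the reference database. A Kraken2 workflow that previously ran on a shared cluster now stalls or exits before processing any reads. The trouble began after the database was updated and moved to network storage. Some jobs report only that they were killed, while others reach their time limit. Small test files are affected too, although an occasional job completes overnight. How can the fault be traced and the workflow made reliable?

The likeliest cause is that the updated database has outgrown your memory request, with slow network reads explaining the timeouts. Kraken2 loads the whole database before classifying anything, so tiny inputs fail too. The occasional success probably reflects a quieter network, a larger node or a cached copy.

Add up the sizes of hash.k2d, opts.k2d and taxo.k2d, then compare failed and successful jobs. On Slurm, use sacct -j JOBID --format=JobID,State,ExitCode,ReqMem,MaxRSS,Elapsed,NodeList. An OUT_OF_MEMORY state, or a kill with usage near the limit, points to memory. A timeout with little CPU use and slowly rising memory points to storage. Confirm that by timing a database copy from a compute node during working hours: at 20 MB per second, 100 GB takes nearly an hour and a half. Corruption is unlikely if the same files sometimes work.

Request the database size plus about 20% in RAM. Copy the three files to node-local SSD, point --db there, and try one small input with a generous time limit. Once that works, process many samples sequentially within one job, using 8 to 16 threads, so that you pay for the transfer once. Avoid large arrays that all read the network copy simultaneously.

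If the nodes have enough RAM, an even faster option is to copy the database to /dev/shm and use --memory-mapping, letting successive runs share it. That space normally counts against your memory allocation and needs clearing on exit. Avoid memory mapping over the network, where random access can be extremely slow.

If no node can hold the database, use a capped 8 or 16 GB version, or build one with --max-db-size, accepting lower sensitivity. The previous database is also a reasonable stopgap, provided every sample in the study uses the same version. Keep databases in dated directories and recheck memory and load time after each update.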